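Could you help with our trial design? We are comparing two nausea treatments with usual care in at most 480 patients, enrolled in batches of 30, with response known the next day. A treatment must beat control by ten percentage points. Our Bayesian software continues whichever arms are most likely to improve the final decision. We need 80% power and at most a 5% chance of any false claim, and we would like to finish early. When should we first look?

Choose the first look by simulating false positives with dropping switched on, and leave early stopping until afterward. Your software drops arms by expected loss, which can push familywise error above target even with the same total and final rule. The likely, untested explanation is that a lucky treatment or unlucky control stops recruiting, so its estimate is never corrected.

1. Simulate all 480 patients in one stage. You need adequate power and error comfortably below 5%. Otherwise, revise the size or margin.
2. Enable dropping, keep the total at 480, and give every arm the control response rate. Delay the first look by 30 patients at a time until error meets 5%. This step matters most.
3. Check power with the benefit you hope for. In both scenarios, save each stage's best decision and expected gain in the probability of deciding correctly.
4. Replay those runs, stopping when the gain is at most a threshold. Take the largest threshold meeting both targets.
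5. Confirm with 5,000 fresh runs per scenario.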